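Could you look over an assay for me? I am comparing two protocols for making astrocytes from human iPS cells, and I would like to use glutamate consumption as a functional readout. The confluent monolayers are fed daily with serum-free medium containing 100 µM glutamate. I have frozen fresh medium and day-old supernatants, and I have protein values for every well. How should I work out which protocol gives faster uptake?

Repeat the collection at 0, 0.5, 1, 2, 3, 6 and 24 hours, including cell-free wells. Astrocyte-like, patient-derived glioblastoma monolayers in serum-free physiological medium can exhaust 100 µM glutamate in about 3 hours, leaving 21 hours with almost none. If your cells do likewise, day-old supernatants reveal only how much you fed them. Findings vary between labs and your cells may differ, so check the curve. Fit its early straight portion, corrected for cell-free drift. Uptake (nmol/hour/mg) equals the fall (µM/hour) times volume (mL), divided by protein (mg).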